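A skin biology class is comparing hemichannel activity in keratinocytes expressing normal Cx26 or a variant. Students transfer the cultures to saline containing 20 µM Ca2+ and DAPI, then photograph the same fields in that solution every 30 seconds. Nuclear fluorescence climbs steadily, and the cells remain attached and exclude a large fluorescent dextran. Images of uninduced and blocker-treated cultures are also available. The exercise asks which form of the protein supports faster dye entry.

The appropriate measure is the slope of nuclear fluorescence against time. Subtract the image background, fit a straight line over the initial linear interval for each nucleus, and average the slopes within each culture. Subtract the corresponding uninduced rate, confirm that the blocker suppresses uptake, and compare the two forms across independent cultures. Differences in surface expression must be considered before attributing a difference to individual channels.

The choice of 20 µM would deserve more scrutiny if the students were restoring Ca2+ and integrating a calcium indicator's signal. In keratinocytes, that integral depends largely on a late wave that follows a brief spike and may represent intracellular amplification. A wave present after preincubation at 60 µM can disappear at 20 µM, making active channels look nearly silent.

In this exercise, Ca2+ stays low throughout, and fluorescence accumulates as DAPI enters and binds DNA. The measurement does not draw on a wave evoked by restoring Ca2+. Dextran exclusion also argues against entry through damaged membranes. The students can therefore analyze their images as collected.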